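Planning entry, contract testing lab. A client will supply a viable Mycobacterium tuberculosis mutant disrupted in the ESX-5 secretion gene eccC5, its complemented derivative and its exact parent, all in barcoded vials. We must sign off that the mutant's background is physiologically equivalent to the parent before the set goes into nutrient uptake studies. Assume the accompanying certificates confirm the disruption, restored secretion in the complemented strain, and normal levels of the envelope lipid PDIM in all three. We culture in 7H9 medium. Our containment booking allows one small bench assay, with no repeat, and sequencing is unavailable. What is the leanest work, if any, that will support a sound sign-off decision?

Start with what the certificates establish. The gene is disrupted, and putting it back restores secretion. Neither fact tells us what else changed while the mutant was being isolated. That matters because ESX-5 exports proteins that help nutrients cross the outer membrane, and losing its core machinery normally prevents growth. A viable mutant may therefore have been selected for a second change that makes its envelope leakier, which would directly distort uptake measurements.

Loss of PDIM is the obvious way to become leaky, and the certificates exclude it. However, changes in other lipids or in channel proteins could do the same with PDIM intact. The complemented strain lets us look for them, because it inherits the mutant's background but has working secretion. If it still differs from the parent, we cannot claim equivalence. A difference in the mutant alone could simply reflect the intended disruption.

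Now consider what each material brings along. The complementation marker could affect an antibiotic comparison, while the vial barcodes never touch the cells. Supplemented 7H9 feeds cells generously, so matching growth curves could hide a permeability difference. Tween, usually added to prevent clumping, also alters the cell surface, but identical culture and washing keep the comparison fair. Ethidium bromide accumulation gives a direct readout on one small plate. It reflects efflux as well as entry, which is acceptable because a change in either would count against equivalence.

Run one ethidium bromide accumulation assay on all three strains, using replicate wells of identically washed, density-matched, mid-log cells. Sign off only if the complemented strain matches the parent within a preset margin, and limit the statement to envelope permeability. Otherwise, withhold sign-off. A compensating change is unproven, but I think it likely enough that the certificates alone are insufficient.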